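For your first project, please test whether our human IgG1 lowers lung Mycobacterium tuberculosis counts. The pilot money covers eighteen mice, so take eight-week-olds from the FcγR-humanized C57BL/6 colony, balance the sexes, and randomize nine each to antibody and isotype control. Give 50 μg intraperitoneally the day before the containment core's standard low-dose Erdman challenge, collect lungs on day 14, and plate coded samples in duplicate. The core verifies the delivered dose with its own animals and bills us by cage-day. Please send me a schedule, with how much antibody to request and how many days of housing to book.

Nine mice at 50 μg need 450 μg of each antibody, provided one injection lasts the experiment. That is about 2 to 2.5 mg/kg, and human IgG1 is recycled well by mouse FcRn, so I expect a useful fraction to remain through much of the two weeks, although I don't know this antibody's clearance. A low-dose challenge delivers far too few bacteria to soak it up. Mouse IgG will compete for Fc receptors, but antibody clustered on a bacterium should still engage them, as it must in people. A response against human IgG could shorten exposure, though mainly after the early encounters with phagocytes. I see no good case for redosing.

That holds only if we keep the two-week endpoint, however, and I have no baseline for this colony. Does a harvest day that works in the parent strain carry over? Here it may not, for a reason that only emerged experimentally and that theory would not supply. Even untreated, FcγR-humanized mice can carry fewer lung bacteria than wild type at two weeks, with the gap mostly closed by four. The evidence is slim and the mechanism unknown, but a low baseline could hide a useful antibody. Our isotype counts, compared with the detection limit and the core's usual wild-type values, will indicate how much room we had.

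I'll therefore schedule challenge on day 0 and harvest on day 21, which makes redosing worthwhile after all. Injections on days −1 and 10 use 0.9 mg per arm, so I'll request 1.2 mg of each antibody. Including a week's acclimation, I'll book four cages for 29 days, or 116 cage-days, and finish counting by day 49.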